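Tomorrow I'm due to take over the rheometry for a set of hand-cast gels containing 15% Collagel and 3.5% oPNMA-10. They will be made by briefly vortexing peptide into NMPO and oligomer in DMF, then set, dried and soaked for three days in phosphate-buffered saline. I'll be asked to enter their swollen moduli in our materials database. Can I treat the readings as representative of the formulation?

Each modulus comes from a network that forms as peptide and oligomer react in the presence of a base. When that base is K₂HPO₄, adding peptide last with little mixing lowers the stiffness, and I would want the peptide and phosphate premixed until clear. Here the base is NMPO, which works equally well in either order. The only phosphate arrives in the saline, days after the gels have set. I'll measure them in the normal way and enter the values as representative.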